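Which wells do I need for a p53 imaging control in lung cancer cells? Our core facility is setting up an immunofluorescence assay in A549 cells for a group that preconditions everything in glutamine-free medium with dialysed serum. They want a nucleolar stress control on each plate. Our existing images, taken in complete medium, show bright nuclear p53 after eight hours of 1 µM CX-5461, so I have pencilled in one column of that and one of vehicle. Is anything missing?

You need a dose-finding plate in the group's own medium. Once glutamine is gone, your control column could look just like vehicle, because 1 µM may no longer deplete pre-rRNA at all. Why this happens is unresolved, but translation of uL5 and uL18 carries on, and roughly 10 µM can reinstate both depletion and p53 accumulation.

Give cells about 16 hours in their medium, with and without 4 mM glutamine. Apply vehicle or 1, 2.5, 5 or 10 µM for eight hours. Stain one set for p53 and extract a matching set for RT-qPCR of the 5′ external transcribed spacer. Divide each value by its own medium's vehicle value. Your control dose is the smallest that lowers pre-rRNA and raises p53. Two unchanged readouts suggest ineffective dosing, whereas an RNA drop alone points further down the pathway.

Don't simply write 10 µM into the protocol, since support for it is limited to colorectal cultures. Before labelling the response nucleolar stress, check γH2AX, uL5/uL18 dependence and separately titrated BMH-21, as CX-5461 also hits topoisomerase II.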